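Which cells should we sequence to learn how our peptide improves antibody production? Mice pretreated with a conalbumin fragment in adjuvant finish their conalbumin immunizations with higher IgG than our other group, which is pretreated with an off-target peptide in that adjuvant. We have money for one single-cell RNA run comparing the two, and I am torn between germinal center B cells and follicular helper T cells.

Before choosing cells, find out which group moved, or you may spend that run studying your control. Off-target peptides can reduce subsequent antibody titers about threefold despite lacking sequence similarity or any measurable response after pretreatment. Evidence is limited, so check yours directly. Pretreat three concurrent groups with fragment in adjuvant, off-target peptide in adjuvant, or adjuvant only, then immunize identically. Calculate Tukey intervals on log10 titers. Your fragment improves antibody production only if it outperforms both comparators. If only the off-target group departs from adjuvant alone, downward, the thing to explain is suppression.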